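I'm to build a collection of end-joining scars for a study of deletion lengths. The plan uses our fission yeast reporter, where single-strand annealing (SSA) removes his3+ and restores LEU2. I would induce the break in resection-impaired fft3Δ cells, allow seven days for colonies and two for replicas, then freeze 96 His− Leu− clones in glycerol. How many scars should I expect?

I'd be choosing these clones for something they fail to do. That only excludes a process if the process always produces the response. When the response has requirements of its own, real cases land among the negatives. Coral toxicity tests have this weakness: fragments exposed to the solvent dimethylformamide can keep their colour and survive, and so pass as unstressed, while ejecting their digestive filaments.

Leucine-free growth is my equivalent of bleaching. It needs a rebuilt gene, but also expression and enough divisions before I look. In fft3Δ, SSA products can fail that test even with this generous incubation. Slow repair or silencing might explain it, but the cause is unknown. I could fill the freezer box with identical SSA junctions and have few scars or none. The evidence is too thin for a precise yield.

So I'll label the double negatives unassigned and genotype before banking. I'll pick 20 from the nonselective plate and sequence their junctions beside parental and Leu+ controls. Intact LEU2 with the intervening DNA gone means SSA, and a failed PCR stays unresolved. Only a sequenced end-joining junction earns a place in the collection. If SSA dominates, I'll check for late repair with qPCR time courses of product and cutting.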